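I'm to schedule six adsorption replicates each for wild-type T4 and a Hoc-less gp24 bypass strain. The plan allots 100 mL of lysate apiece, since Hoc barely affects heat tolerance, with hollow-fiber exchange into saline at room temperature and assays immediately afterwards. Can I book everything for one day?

Decay in storage is the usual concern, but these preparations will be used at once.

My schedule does assume that a part unneeded under one stress is unneeded under another. Yet a contribution stays hidden until conditions make it limiting. Nitric oxide barely protects enteric bacteria from a β-lactam in rich broth, probably because they have spare energy sources, but protects them well in minimal medium.

Heating likewise never asks whether Hoc braces a head against flow. Equal allotments could leave my mutant replicates unsupplied.

T4 lacking both gp24 and Hoc can lose infectivity in hollow fiber, so I'll book gravity size exclusion for it, collect the void peak and titer before fixing the assay day. Pumping must wait for repeated pilots beside wild type, with recovery calculated from titer times volume.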